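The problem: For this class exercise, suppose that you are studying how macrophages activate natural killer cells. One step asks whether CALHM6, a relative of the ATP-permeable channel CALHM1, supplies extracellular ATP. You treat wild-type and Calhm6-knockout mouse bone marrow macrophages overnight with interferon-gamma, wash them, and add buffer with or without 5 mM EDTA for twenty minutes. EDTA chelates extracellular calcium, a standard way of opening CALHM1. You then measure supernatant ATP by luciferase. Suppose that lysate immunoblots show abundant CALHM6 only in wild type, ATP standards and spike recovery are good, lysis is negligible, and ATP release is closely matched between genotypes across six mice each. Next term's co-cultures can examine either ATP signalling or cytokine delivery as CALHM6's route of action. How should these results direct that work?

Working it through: The tempting reading is that CALHM6 does not release ATP, leaving cytokine delivery. Several objections to that reading fail. Good standards and spike recovery argue against EDTA spoiling the luciferase reaction, negligible lysis excludes a masking flood from dead cells, and close agreement across six mice each makes a large missed difference unlikely. The blot shows that the protein was made.

For that protein to put ATP in your tube, however, it must also reach the plasma membrane and open. A lysate pools all the cell's membranes, so abundant CALHM6 could be sitting entirely in internal vesicles. EDTA stays outside the cell and would not directly reach it there. Even at the surface, CALHM6 need not share its relative's response to low calcium. Either way, the genotypes would match whether or not the channel can carry ATP. A rise with EDTA in both would only demonstrate some other release route.

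Is this a real possibility here? These macrophages received interferon-gamma but never met a natural killer cell. Immune cells commonly hold proteins internally and deliver them to a contact site on demand. That is background knowledge and not something your data show, but it would suit a protein involved in activating a neighbour. ATP released into such a narrow contact could also act locally and be degraded before reaching the bulk medium.

I am therefore confident only that CALHM6 adds little to bulk ATP under these conditions. Internal storage is my leading suspicion, and cytokine delivery has gained no positive support.

Before allocating next term, stain for CALHM6 alongside a surface marker in macrophages prepared the same way, alone and with natural killer cells, using the knockout to establish specificity. If it is already at the surface, your negative result carries somewhat more weight and cytokine delivery becomes a reasonable first bet, although gating remains untested. If it is internal until contact, the ATP hypothesis has not yet had its test, and I would examine it in the co-cultures. Until you have that localisation, keep both routes open.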